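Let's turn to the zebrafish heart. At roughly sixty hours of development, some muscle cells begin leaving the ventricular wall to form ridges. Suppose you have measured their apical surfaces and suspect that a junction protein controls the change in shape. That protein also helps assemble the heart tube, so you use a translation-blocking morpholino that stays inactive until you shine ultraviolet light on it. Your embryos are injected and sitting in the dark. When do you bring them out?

Count back nearly a day from the event. Sixty minus twenty-two gives you hour thirty-eight as a first attempt. Why so soon? Light frees the morpholino to stop new synthesis, but yesterday's protein keeps working until it decays. Wait until hour fifty-five, and the ridges may form perfectly even if they depend on it. Now, that allowance comes from limited experience in the eye, and your protein may vanish faster. So try times on either side, and stain at hour sixty to see whether it has really gone.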